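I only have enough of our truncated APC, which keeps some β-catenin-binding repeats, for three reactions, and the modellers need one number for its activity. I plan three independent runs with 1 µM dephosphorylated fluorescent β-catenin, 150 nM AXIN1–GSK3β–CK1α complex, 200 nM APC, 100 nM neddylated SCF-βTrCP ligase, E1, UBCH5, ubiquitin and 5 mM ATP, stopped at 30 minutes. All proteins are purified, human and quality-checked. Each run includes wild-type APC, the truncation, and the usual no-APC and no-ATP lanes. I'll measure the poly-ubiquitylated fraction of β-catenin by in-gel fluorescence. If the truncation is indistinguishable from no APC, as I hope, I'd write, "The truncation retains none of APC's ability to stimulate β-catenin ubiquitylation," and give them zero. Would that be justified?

The claim requires that any remaining activity would have separated the truncation from the no-APC lane. Protein quality has been checked, and the no-ATP lane establishes background, so the question is whether this measurement could reveal partial activity.

An endpoint reports rate only while product is still accumulating roughly in proportion to it. Here the baseline is itself active, because AXIN1 binds β-catenin and both kinases without APC. Processing 1 µM substrate takes about seven turnovers per AXIN1 complex and ten per ligase, or just one every three to five minutes. The no-APC reaction could therefore be near its plateau at 30 minutes, in which case even an active truncation would match it.

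The wild-type lane would expose that problem by matching both, but only after the truncation had been spent. Fortunately, a suitable stopping time can be found without using any.

Suppose next that wild type clearly exceeds the baseline. Three runs still cannot turn an undetected difference into zero. For illustration, take ubiquitylated fractions of 0.20 without APC and 0.60 with wild type. If the paired truncation-minus-baseline differences average zero with a standard deviation of 0.04, their 95% interval is about ±0.10. That allows a quarter of wild-type stimulation. Such residual activity is plausible for a protein retaining β-catenin-binding repeats, and could behave very differently from zero in a model.

The proposed sentence and a fixed zero would therefore not be justified. First run a time course with wild type and no APC, and choose a time at which they are well separated and both still rising. Then perform the three planned runs at that time, calculating (truncation − no APC)/(wild type − no APC) for each. Give the modellers the mean with its confidence interval. If that interval includes zero, write, "No stimulation was detected under these conditions, with an upper confidence limit of X% of wild-type stimulation."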